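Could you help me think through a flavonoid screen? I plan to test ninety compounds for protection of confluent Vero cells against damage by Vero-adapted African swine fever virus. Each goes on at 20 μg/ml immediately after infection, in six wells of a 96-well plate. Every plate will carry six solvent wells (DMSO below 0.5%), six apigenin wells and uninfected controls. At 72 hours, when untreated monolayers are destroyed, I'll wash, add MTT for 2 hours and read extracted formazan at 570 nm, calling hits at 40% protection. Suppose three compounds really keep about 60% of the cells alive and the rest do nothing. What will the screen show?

Start with the size of the signal. By 72 hours the solvent-treated monolayers are destroyed, and washing removes the debris and the medium containing the compounds, so those wells will make little formazan. Uninfected wells will make a lot. If you set these to 0% and 100% on each plate, inactive compounds should sit near zero and the three protective ones near 60%, assuming the surviving cells reduce MTT at about the usual rate.

The question is whether scatter between wells could blur that gap, since washing damaged monolayers and dissolving formazan both add variation. As a rough allowance, take a standard deviation of 10 to 15 percentage points per well. Averaging six wells brings the standard error to about 4 to 6 points, or roughly 6 to 8 once uncertainty in the controls is included. An inactive compound would have to read 40 points too high to become a hit, which is about five standard errors or more. Even among 87 inactive compounds, that is very unlikely, and wells with almost no cells left usually vary less than this in any case.

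A real protector would have to read 20 points too low to be missed, or around three standard errors, which is also unlikely. Scatter would need to approach 30 points per well before misses became a serious problem, and that would be obvious in your replicate controls. Having those controls on every plate also takes care of differences in colour development between plates, while apigenin gives you a running reference for protection.

The screen should therefore show three clear hits at roughly 50 to 70% protection, with their wells visibly purple, and the other 87 compounds clustered around the solvent controls, well below your 40% cutoff.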